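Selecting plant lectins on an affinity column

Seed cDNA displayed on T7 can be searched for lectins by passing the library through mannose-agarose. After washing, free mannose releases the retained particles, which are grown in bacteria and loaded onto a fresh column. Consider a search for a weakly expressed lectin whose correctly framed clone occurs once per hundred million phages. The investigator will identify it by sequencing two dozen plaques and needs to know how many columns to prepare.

The number depends on E, the enrichment across one passage and regrowth. Weak sugar binding and slow recombinant growth may hold E near 15, despite specific elution. Four passages would then yield only one lectin phage in 2,000, which two dozen picks would nearly always miss.

For a 10% share, divide log(0.11/10⁻⁸) by log(E). This gives six passages, or seven if E is 10, so prepare eight columns. These values are borrowed from scant plate-based evidence. Establish the column's own E by tracking a known lectin clone seeded into insertless phage.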